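The antennae that gather light for cyanobacteria are blue, and they sit loosely on the membrane. Add EDTA to pull off part of ATP synthase, and off they come too. In dim light, you then underestimate how much your treatment could speed the membrane's reactions.

Or take a fixed leaf, and open its cells with detergent for antibody staining. A complex that organises actin can wash away, probably for want of firm anchoring, and you call it rare. Both times, preparation has quietly subtracted something.

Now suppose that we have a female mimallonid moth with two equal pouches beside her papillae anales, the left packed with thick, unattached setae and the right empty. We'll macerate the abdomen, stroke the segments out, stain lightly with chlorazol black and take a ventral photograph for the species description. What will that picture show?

Ask yourselves what holds those setae in. Very little does, just as with the antennae and the leaf complex, though our treatment is pressure instead of chemistry. Extension can eject most of them, so you may see two nearly empty pouches and miss the evidence of transfer from a male. Nobody knows how frequently this happens.

You can't reconstruct that filling afterwards, so take your first photographs, dorsal and ventral, with the segments retracted, unbrushed and unflushed. Note which of the animal's sides is full. Then extend slowly, catch the contents in a labeled vial, photograph again, and compare what you caught with the male's deciduous setae.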